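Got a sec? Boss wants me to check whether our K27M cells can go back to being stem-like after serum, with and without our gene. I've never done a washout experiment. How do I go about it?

Give the cells several weeks of serum, return them to stem medium, and count how many can form spheres again. Both genotypes may flatten at first, but K27M controls can regrow floating spheres after two to three weeks of die-off, so stopping early can hide the difference.

1. Seed serum-naive control and knockout cells at one million per T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors. Keep both in stem medium alongside.
2. Change half the medium twice weekly, returning floating cells. Count spheres at weeks four to five. Fix spare cultures to confirm that SOX2 or OLIG2 has fallen and GFAP has risen in attached cells.
3. At weeks eight to ten, collect spheres and attached cells separately, since attached controls can resemble knockouts. Rinse three times with PBS, dissociate with Accutase, and wash again, since leftover serum encourages attachment.
4. Strain and count live cells, then seed ultra-low attachment 96-well plates in complete stem medium. Try 1, 5, 25, 100 and 500 cells per well, twelve wells each, for every group.
5. Top up growth factors twice weekly. Score weekly for a month for any sphere over about 50 µm, as knockouts may recover late.
6. Calculate sphere-forming frequencies with the free ELDA web tool, and passage some spheres to confirm self-renewal.

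Compare each genotype with its own untreated baseline, so a general growth defect doesn't look like failed recovery. Pilot with control cells to set the range and timing (not every line regrows spheres in serum), then do three independent runs. If your line forms spheres poorly, wash out on laminin and measure returning OLIG2 and EdU uptake.

Tell your boss that regrowth could also come from cells that never differentiated. The attached fraction is your better test, but proving reversal takes sorting or tracking the differentiated cells.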